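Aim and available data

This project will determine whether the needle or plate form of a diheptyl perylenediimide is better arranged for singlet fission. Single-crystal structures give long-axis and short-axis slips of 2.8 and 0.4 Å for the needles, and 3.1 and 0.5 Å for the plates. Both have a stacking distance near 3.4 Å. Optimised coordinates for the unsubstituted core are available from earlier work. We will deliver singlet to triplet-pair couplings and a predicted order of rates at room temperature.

Model selection will receive the most attention. Both packings are likely to place heptyl hydrogens over the adjacent π core, where they can shift the coupling in either direction, by up to about a factor of two. Using the unsubstituted core could therefore reverse the order even with accurate excitation energies. Methyl omits the same contacts and will not count as a convergence check.

1. We will inspect the complete crystal dimers and list the chain atoms close to the partner's core.
2. Chains making contact will be cut only beyond those atoms, and never to less than ethyl. Retained atoms will follow their crystal orientation, with slips and stacking distance fixed.
3. CASSCF(8,8) will provide the monomer ground state, excited singlet, triplet, cation and anion.
4. Both charge-transfer configurations will be mixed into the singlet excitations and, independently, into the triplet pair, which usually increases the coupling by about an order of magnitude. For the bright and the dark exciton, we will compute V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Here H and S are the Hamiltonian and overlap elements for the mixed initial (i) and final (f) states.
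5. Each form with contacts will be run with the cap and with full heptyl chains at the same affordable level. If the couplings disagree, we will add a carbon and repeat. The accepted model will serve for all later calculations, and its remaining deviation will be recorded as the truncation error. This check is required because the evidence that ethyl suffices is narrow and purely computational.
6. Relative rates will be estimated from V² exp(−ΔE/2kT) at 298 K. ΔE is the triplet-pair energy minus the singlet energy and will include dynamic correlation. Hydrogen caps are acceptable for this energy term.

We will name a preferred form only if the gap is clearly larger than the truncation error can explain. Otherwise, the order will be reported as unresolved.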